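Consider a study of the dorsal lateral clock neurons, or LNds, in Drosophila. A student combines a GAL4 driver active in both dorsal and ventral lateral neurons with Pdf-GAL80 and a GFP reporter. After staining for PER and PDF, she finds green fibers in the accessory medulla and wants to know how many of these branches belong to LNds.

The usual approach dismisses every PDF cell as silenced, but GAL80 can fail in entire groups that express the gene supplying its promoter. With Clk206-GAL4, for instance, cry-GAL80 can leave CRY-positive s-LNvs and DN1as labeled.

The student should retain every cell type of her parent driver as a candidate until counterstaining shows it lacks GFP. She should identify the labeled somata in each brain, account for the known arbors of all non-LNd cells, and provisionally assign the remainder to LNds. Inseparable fibers stay unassigned, and endpoints require confirmation with an independent, cleaner driver.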